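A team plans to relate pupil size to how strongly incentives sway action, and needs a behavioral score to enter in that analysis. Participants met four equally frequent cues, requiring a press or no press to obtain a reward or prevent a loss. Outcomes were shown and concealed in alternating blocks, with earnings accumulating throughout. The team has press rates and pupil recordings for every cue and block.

Go accuracy equals the press rate, and nogo accuracy equals one minus it. Therefore Pavlovian bias, (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), reduces to 2(W − L), where W and L are mean press rates for win and loss cues.

Concealing outcomes appears, on limited evidence, to lower mainly L, so predict greater bias. Accuracy also rises whenever most dropped presses were errors.

Pooling could therefore link pupils to bias merely through block type. Relate them within each type, and inspect all four accuracies first, since either caution or lower perceived control could reduce L.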